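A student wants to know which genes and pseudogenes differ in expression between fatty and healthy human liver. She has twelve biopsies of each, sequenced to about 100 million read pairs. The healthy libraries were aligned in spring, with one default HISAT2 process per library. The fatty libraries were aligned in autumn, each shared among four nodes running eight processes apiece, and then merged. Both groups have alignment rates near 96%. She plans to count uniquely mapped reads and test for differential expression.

**Question 1. Can she go straight to counting?**

No, because the groups were aligned differently. HISAT2 reuses splice sites found in earlier reads, and a process given a fraction of a library learns fewer of them. Those junctions seem mainly to reveal extra placements rather than settle ties. Some reads that would be discarded as multimapped in a healthy sample will therefore be counted as unique in a fatty one. If they concentrate in particular genes or pseudogenes, they could mimic an expression difference that library-size normalization would leave in place.

**Question 2. How large an effect should she expect?**

She should count independent processes, which gives 32 per library, although there are only four nodes. At that level she can expect around 2% more unique reads and around a tenth fewer secondary alignments. Alignment rate should rise by less than 0.1 percentage point, so her matching rates offer no reassurance. The shifts grow much more slowly than the process count. They do not demonstrate better accuracy, since the extra unique reads come almost entirely from the multimapped pool.

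**Question 3. What should she do before testing?**

Above all, she should align every library the same way, preferably with one or a few multithreaded processes. Realigning the fatty libraries whole achieves this.

To size the effect, she should run one representative library unsplit and at the smallest and largest chunk counts she uses. For unique reads and secondary alignments, she calculates 100 × (merged − unsplit) / unsplit. She then matches unique reads by name and mate, counts changes of chromosome or position, and compares mismatch rates. Under 1% should move, and mismatches may rise slightly. Reversed or much larger shifts need investigation.

This check matters because the evidence is narrow, the mechanism is inferred, and depth, read length and annotation may alter the sizes. Using `--no-temp-splicesite` with a shared junction list throughout should remove the cause, but she would need to verify that untested remedy.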